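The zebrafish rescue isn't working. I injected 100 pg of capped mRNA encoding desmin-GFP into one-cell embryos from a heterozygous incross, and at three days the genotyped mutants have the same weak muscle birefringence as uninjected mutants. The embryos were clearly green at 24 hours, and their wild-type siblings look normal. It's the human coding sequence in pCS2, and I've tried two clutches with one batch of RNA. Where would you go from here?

Most likely the rescue runs out before you score it. Injected mRNA is largely gone within a day or two, while muscle keeps growing, so green embryos at 24 hours may have little desmin by day three. Next I would suspect the GFP, which can impair intermediate filament assembly, especially without untagged desmin present. A species difference is less likely, and the fluorescence argues against bad RNA.

First, image injected mutants and siblings by confocal at 24, 48 and 72 hours:

- If the signal is striated but fades, duration or dose is the likely limit.
- If it forms clumps or stays diffuse in mutants but is striated in siblings, suspect the tag.
- If it remains strong and correctly localized without rescue, suspect the human protein or the allele. A mutant product that aggregates may not be overcome by adding wild type.

In the same round, compare the fusion with untagged human and zebrafish desmin (desma, if that is your mutated gene) at 100, 200 and 400 pg. Score at 48 hours too, if the phenotype is visible then, and watch the siblings for toxicity. Measure mean trunk birefringence before genotyping, with fixed exposure and each fish rotated to maximum brightness, since orientation can easily hide partial rescue. Match stages too, because injection can delay development.

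I would also start cloning untagged zebrafish desmin into a Tol2 vector under a muscle promoter such as unc45b or actc1b, with GFP separated by a 2A peptide. Inject about 25 pg each of plasmid and transposase mRNA. Expression will be mosaic, so use phalloidin to compare green and non-green fibres within each mutant, with a GFP-only control, and raise founders for whole-animal birefringence.

If sustained, untagged zebrafish desmin also fails, cross to an independent allele to check that desmin loss really causes the phenotype.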